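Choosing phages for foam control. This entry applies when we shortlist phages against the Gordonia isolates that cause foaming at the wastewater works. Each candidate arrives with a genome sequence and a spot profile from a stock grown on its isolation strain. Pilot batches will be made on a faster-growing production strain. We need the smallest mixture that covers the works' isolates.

1. Grow candidates on both isolation and production strains before rejecting any. The producer can change spot coverage severalfold, potentially between about 10% and 70%.
2. Do this even with identical genomes, CsCl-purified stocks and matching restriction-modification annotations, because none reveals host-imposed DNA modification.
3. Spot both stocks at equal titre in triplicate, since no general correction factor exists.
4. Choose the mixture from production-strain profiles, because those describe what we will dose.
5. Confirm coverage by plating dilutions, since zones can form without replication.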